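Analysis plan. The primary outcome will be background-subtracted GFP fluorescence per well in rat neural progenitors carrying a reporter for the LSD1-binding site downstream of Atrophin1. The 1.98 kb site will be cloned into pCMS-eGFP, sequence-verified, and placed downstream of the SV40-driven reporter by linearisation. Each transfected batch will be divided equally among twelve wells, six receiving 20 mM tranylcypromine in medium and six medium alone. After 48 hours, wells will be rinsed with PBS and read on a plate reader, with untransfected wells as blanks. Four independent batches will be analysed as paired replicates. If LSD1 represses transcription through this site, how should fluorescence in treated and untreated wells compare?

The detail that governs the reading is the tranylcypromine concentration. The drug inhibits LSD1 in cells at roughly micromolar to low hundreds of micromolar levels, so 20 mM is about a hundredfold or more above what is needed. At that concentration, a lipophilic amine will accumulate in lysosomes, inhibit other enzymes and disturb membranes. Over 48 hours, it is very likely to kill or detach most neural progenitors and depress protein synthesis in the survivors.

If LSD1 represses through the site, selective inhibition should raise GFP per cell. Our outcome, however, is total GFP left in a rinsed well. As a rough illustration, a threefold rise per cell with a tenth of the cells remaining would read as 30% of control. Only treated wells suffer this loss, and it opposes the effect being sought. Splitting each batch equalises transfection, and blanks remove background, but neither corrects for lost cells. Four batches would simply reproduce the artefact.

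As written, treated wells will therefore probably be dimmer than untreated wells, possibly near background, even if the hypothesis is right. That result could not be taken to mean that LSD1 activates the site or has no role there. Nor would an increase establish regulation through the insert, since the drug could also affect the SV40 promoter or the rest of the plasmid.

Before proceeding, we will titrate tranylcypromine over roughly 1 to 100 µM and choose a dose that preserves cell number and viability. We will normalise GFP to viable cell counts and run identically linearised vector without the insert, with and without drug, in every batch. Repression through the site will be supported if the treated-to-untreated ratio is above one for the site-bearing reporter and exceeds that of the empty vector, with LSD1 knockdown used to confirm the enzyme responsible.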